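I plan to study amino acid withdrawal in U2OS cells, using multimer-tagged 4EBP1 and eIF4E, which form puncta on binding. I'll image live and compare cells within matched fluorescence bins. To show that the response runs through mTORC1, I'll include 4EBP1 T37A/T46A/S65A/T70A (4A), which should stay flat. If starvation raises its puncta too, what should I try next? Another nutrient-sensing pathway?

Most people would worry that starvation changes reporter abundance, but your matched bins take care of that. I'd look instead at the assumption that disabling an influence removes all of it. Whatever survives gets credited to some independent process.

Movement researchers meet this pattern when they ask people to stop aiming deliberately, so as to measure unconscious learning. Some aiming probably continues, and passes for improved unconscious learning.

Your four alanines are that request to stop. Other sites probably keep 4EBP1 partly under mTORC1's control, so starvation could release it and send you hunting for a second pathway that isn't there.

In this reporter, 4A can still gain puncta when mTORC1 is inhibited. Not every lab sees this, so first give yours vehicle or 50 nM Torin1 for about 12 hours. Alongside it, test a version with all serines and threonines changed to alanine. The extra sites are unmapped, so one more guessed mutation isn't dependable. If the fully substituted version is equally punctate with and without Torin1, repeat the starvation with it as your control, and blot endogenous phospho-S6K and phospho-4EBP1.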